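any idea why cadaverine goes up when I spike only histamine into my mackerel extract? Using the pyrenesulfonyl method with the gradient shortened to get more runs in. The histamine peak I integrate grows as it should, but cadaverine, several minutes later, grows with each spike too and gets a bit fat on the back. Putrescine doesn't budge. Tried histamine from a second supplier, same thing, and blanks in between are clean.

Most likely your shortened gradient has merged another histamine peak into cadaverine's tail. With pyrenesulfonyl chloride, histamine can give three widely separated peaks, the last just after cadaverine. All are doubly labelled, probably isomers, and show excimer fluorescence, so more reagent won't remove them.

Derivatise histamine alone and run it on both gradients against a reagent blank. Search the whole run by fluorescence for peaks that grow with concentration, as UV can miss one. A peak at cadaverine's position that moves clear on the original gradient confirms the overlap. Then restore the original slope around cadaverine, aiming for a resolution of at least 1.5 and saving time with a steep ramp afterwards. If they still overlap, try methanol in place of acetonitrile, or vice versa.

Reinject the samples from the short gradient, since cadaverine will read high wherever histamine is substantial. Sum all the histamine peaks in both standards and samples, as their proportions may vary. Keep pH, reagent excess and reaction time consistent, and check histamine by standard addition, because mackerel extract can lower even the summed response.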